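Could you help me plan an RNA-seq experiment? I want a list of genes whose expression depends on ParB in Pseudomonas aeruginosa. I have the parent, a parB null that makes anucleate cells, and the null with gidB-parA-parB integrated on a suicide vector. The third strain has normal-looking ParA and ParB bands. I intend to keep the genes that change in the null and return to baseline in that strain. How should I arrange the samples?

Change your rescue control before sequencing. A single-crossover integrant can retain segregation and motility defects despite normal-looking ParA and ParB levels, so your filter could discard real hits. Select a second crossover, using a marker such as sacB, and verify by PCR and sequencing that only the wild-type locus remains. Confirm recovery by scoring swimming, swarming and at least 5,000 cells for missing nucleoids. Then sequence parent, null and revertant in matched batches, filtering against the revertant. Evidence for integrant failure comes from one allele, so phenotype yours alongside them.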